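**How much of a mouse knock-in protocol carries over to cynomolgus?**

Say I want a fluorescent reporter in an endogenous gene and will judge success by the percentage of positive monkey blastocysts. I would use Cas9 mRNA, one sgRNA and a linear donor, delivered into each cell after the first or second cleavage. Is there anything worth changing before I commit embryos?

Change the stage, and add POLQ knockdown. Although two-cell injection wins in mice, in cynomolgus embryos it gives a much smaller positive fraction than zygote injection. Four-cell injection is worst, even if you reach every cell. That ranking is established at CDX2 with Cas9 mRNA and a linear mCherry donor. It is untested at other loci, where you should start with zygotes too.

Knocking down POLQ with CasRx suppresses a competing end-joining pathway and is worth around 25 percentage points in this species.

Amplify your donor by PCR with arms of about 800 bp, and purify it. Make up 10 µl, RNase-free, with 100 ng/µl each of Cas9 mRNA, CasRx mRNA and donor, 50 ng/µl sgRNA, and four POLQ guides at 50 ng/µl apiece. Culture will be in HECM-9 (37 °C, 5% CO2), with 5% FBS from eight cells, until you image or genotype the blastocysts.

For the injection itself, look for two pronuclei six hours after sperm injection and put 1–3 pl into each zygote right then.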